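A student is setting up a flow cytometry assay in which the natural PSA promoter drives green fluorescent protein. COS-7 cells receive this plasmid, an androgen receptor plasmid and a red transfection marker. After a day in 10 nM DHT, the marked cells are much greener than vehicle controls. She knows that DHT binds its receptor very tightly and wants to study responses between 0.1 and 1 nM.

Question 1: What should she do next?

She should titrate DHT on her construct alongside one driven by tandem hormone response elements and a TATA box. A useful series is vehicle plus 0.1, 0.3, 1, 2, 3, 5, 10, 30 and 100 nM. The tandem construct is likelier to suit her range, but findings vary between laboratories, so she needs to verify this on her cytometer.

Question 2: Why can she not scale down from the bright 10 nM sample?

Binding affinity describes receptor occupancy, whereas fluorescence also depends on how the promoter turns occupancy into transcription. PSA can climb from nearly silent to strongly active between 1 and 10 nM, whichever protein reports it. An ordinary binding curve allows at most a tenfold increase in baseline-subtracted signal over that step, so a steeper rise requires a fit with a free Hill slope.

Question 3: How should she interpret unchanged PSA fluorescence at 1 nM?

She should examine two parallel controls, PSA at 10 nM and the tandem construct at 1 nM. If both respond, the flat result probably reflects the promoter's need for more hormone.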